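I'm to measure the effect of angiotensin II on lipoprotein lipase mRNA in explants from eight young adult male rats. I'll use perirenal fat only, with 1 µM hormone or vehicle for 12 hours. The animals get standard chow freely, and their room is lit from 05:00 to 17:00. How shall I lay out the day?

The obvious worry is mixing depots that respond in opposite directions, but I'm using just one. What I haven't fixed is where the cells will be in their daily routine when I take them. Living material keeps traces of its previous surroundings, and a uniform incubation needn't wipe them out. Human stem cells can convert into blood vessel progenitors less completely after maintenance in mTeSR1 than in E8 medium, despite the same induction, and no one knows why.

My equivalent of the maintenance medium is the rat's last several hours. A convenient dawn start could hide suppression and have me recording that the hormone does nothing.

I can't reason my way to the hour, so I'll follow the modest evidence available. Fed donors aren't sufficient: fat responds when taken 6 or 12 hours after lights-on, but not at lights-on or mid-dark, probably following phospholipase C β4 abundance. Two or three hours in is untested. I'll leave the chow in, start euthanasia at 11:00, take the remaining rats shortly afterwards, record each time, and split every animal's fat between vehicle and hormone.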